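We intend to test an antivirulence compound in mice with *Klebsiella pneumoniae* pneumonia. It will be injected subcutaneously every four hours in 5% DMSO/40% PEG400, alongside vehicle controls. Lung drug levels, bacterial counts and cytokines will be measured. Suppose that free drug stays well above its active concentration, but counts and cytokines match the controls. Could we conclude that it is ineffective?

The usual worry is poor delivery, but the lung drug levels dispose of that. What remains is a comparator assumed to do nothing, with no way to tell. If it shares the treatment's action, the difference between them understates the benefit. Bare plastic, used as a blank for a disinfecting coating, similarly removes bacteria itself, probably by adhesion, so subtracting it understates killing.

Here both groups might have been helped by the solvents. We could conclude only that the compound added nothing detectable to them.

PEG400 inhibits *Pseudomonas aeruginosa* at everyday formulation strengths, and in burn infections this mixture can reduce organ counts and inflammation from a distant injection site. Whether it does so in *Klebsiella* pneumonia needs testing, through growth curves and a vehicle-versus-saline pilot in infected mice. Because a matched control cannot retrieve a masked benefit, select for inactivity before solubility. Put aqueous 10–20% hydroxypropyl-β-cyclodextrin through those checks, and if it barely moves the readouts, test the compound in it with both controls.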